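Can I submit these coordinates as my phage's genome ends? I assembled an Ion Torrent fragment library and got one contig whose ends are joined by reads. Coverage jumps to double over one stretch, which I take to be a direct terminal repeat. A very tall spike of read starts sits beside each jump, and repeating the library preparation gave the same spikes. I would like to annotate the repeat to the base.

Submit them only as approximate, with the repeat length marked as a likely minimum and a note that either end might extend roughly 75 bp further.

When a library loses terminal DNA, the spike and the jump move together, and the same preparation can lose it again. Even proving one end correct says little about the other. The 75 bp figure is thinly supported, so don't add it on or assume it is the worst case.

For exact ends, do this:

1. Divide mean coverage in the 100 bp after each base by that in the 100 bp before it. Find a peak above 1.8, then a trough below 1/1.8, each with one window over 1.8 times overall coverage.
2. Choose the largest read-edge spike near each.
3. Put an outward-pointing primer inside the repeat, 150–250 bp from each spike, and run Sanger reactions directly on virion DNA.
4. Read well past the spikes, looking for halved signal and an extra, untemplated A. The genome ends one base before that A.
5. Update the repeat length using both confirmed positions.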